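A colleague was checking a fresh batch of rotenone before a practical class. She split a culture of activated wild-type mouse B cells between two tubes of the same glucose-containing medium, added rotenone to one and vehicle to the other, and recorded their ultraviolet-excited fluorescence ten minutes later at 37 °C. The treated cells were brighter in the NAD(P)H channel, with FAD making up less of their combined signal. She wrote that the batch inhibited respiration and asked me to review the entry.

Rejecting her conclusion would confuse brief inhibition with a lasting defect. Activated B cells with chronically impaired mitochondrial DNA replication can retain near-resting NAD(P)H, raising FAD/(NAD(P)H+FAD) despite respiring less. Reports vary between labs, so anyone studying such cells should check using resting controls, defined glucose and an oligomycin challenge.

Her cells, however, were wild type and exposed for ten minutes. Acute inhibition stops NADH oxidation, so NADH accumulates and the ratio falls. She should calculate it from each tube's medians, report both signals, and keep her conclusion.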